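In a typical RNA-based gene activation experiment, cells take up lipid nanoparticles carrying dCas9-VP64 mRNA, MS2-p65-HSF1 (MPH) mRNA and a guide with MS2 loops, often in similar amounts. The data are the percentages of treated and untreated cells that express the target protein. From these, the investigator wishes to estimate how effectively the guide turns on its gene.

Titrate MPH independently against a scrambled MS2-loop guide, starting near 0.8 : 0.00625 : 1 by mass (dCas9-VP64 : MPH : guide), a provisional ratio.

To see why, write the percentage positive at MPH dose m as U + B(m) + S(m), the sum of baseline, background from excess MPH, and specific activation. Subtracting untreated cells leaves B + S, which at equal masses can be large even when S is zero. Scrambled wells measure U + B, so subtracting them isolates S. With the other RNAs fixed, choose the smallest m that nearly maximises S while B stays near zero.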